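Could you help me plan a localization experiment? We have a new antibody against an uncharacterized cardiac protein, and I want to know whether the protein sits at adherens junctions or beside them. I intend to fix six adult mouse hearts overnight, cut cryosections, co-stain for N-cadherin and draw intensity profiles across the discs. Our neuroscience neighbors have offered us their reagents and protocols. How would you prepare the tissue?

Your profiles need a clear N-cadherin reference, so make your own fixative. Combine 92.5 mL of PBS with 7.5 mL of 40% glyoxal, perfuse, and keep the hearts in it overnight at 4 °C. Your neighbors' recipes may well include 0.8% acetic acid. Under your conditions, that makes N-cadherin stand out from noise several times less clearly, though this may not hold for every antibody. Several other proteins are more tolerant, so a good-looking second channel would not vouch for your reference. Prepare all six hearts with neither acid nor ethanol.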